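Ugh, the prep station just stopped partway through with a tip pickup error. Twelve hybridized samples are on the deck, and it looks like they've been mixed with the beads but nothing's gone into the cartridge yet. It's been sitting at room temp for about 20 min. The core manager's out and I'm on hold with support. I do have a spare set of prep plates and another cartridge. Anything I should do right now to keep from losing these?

They're very likely recoverable. The hybridized complexes are stable, and 20 minutes on beads at room temperature is unlikely to hurt them. Stay on hold, leave the error on screen, and don't abort or power cycle yet, since you could lose the option to resume. Don't start a fresh run either, because it would draw from sample tubes that are now empty.

Your main job is to keep the beads wet. Photograph the screen and deck, and note the step, sample order and where the liquid is, including any in the tips. If the arm has stopped and the door opens normally, lay Parafilm over the sample wells, remembering to remove it before anything moves. Keep them at room temperature, since chilling encourages nonspecific hybridization and heating can release the complexes. If a pellet is exposed, ask support which buffer to add as soon as they answer. Don't use water, as low salt can strip the complexes off.

The likeliest cause is a tip rack that isn't seated flat, followed by a missing, bent or stuck tip, then misplaced sheaths. Correct anything obvious without pushing the arm, and use retry or resume if it's offered. If it fails again with everything seated, suspect alignment or the pipetting head and stop there.

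If it won't resume, ask support whether they can restart from that step or talk you through recovering the samples by hand, and how to hold them if that takes hours. Keep every plate and tube, and leave your spares sealed in cold storage until there's a plan. They'll need to reach room temperature before use, and the plates need a spin at 2,000 g for two minutes.

If you do finish the run, check binding density and positive controls against an earlier one, since modest, even losses usually normalize out. Failing that, rehybridize leftover RNA overnight, and ask support to replace the lost reagents.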